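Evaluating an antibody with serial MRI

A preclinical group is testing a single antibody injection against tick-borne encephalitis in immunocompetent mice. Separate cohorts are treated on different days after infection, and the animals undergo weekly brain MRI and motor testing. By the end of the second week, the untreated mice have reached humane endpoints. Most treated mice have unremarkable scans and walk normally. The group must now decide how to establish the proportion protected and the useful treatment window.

The most important decision is the length of follow-up. Neutralization can slow an infection without ending it, and lasting control may depend on host immunity. Virus can rebound two to three weeks after dosing, and intact mice can die more than two months after infection. Counting healthy animals just after the controls die may therefore greatly overstate survival.

First, plan to observe all survivors for months, with four months as a reasonable starting point. Give early good health little weight, because delay and protection both produce it. Passing three weeks does not exclude relapse.

Second, analyze each dosing time separately, covering the periods before and after nervous system invasion. Expect earlier treatment to work better. Evidence for the opposite order is sparse, but only long-term survival can settle the ranking.

Third, measure antibody half-life and calculate the fraction remaining as 0.5^(days since dosing/half-life). With a 13-day half-life, about a third remains at 21 days, and virus can surge despite it.

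Fourth, keep imaging each animal, including the spine and inoculation site. MRI shows tissue injury and does not detect virus directly, so use a companion cohort with viral imaging or tissue assays to time invasion. Treat any new brain abnormality as a warning.

Fifth, include treated mice lacking adaptive immunity to reveal how much delay the antibody provides without it. Similar rebound timing in intact mice suggests that host control has failed.

Sixth, compare an equally neutralizing antibody with disabled Fc effector functions, since losing them can sharply reduce survival.

Finally, test apparent cures by quantitative RT-PCR. Healthy survivors can retain viral RNA for over four months.

Laboratories have obtained mixed results, so verify these patterns with your own virus, antibody and dose, and interpret small groups cautiously. Repeated dosing or vaccination may change the picture, and nothing here justifies delaying human post-exposure prophylaxis.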